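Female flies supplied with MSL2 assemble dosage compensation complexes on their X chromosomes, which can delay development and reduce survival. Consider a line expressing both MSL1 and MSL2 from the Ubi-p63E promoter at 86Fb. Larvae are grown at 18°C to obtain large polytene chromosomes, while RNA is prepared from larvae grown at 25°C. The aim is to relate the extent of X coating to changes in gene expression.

The customary analysis treats the images and RNA as two views of the same animal. Yet the cooler larvae may contain more MSL1 and MSL2. Whereas GAL4/UAS output generally falls at 18°C, these Ubi-driven proteins can rise, so the spreads may overstate the coating present in the RNA samples. Partner dependence offers no assurance of buffering, because additional MSL1 itself elevates MSL2.

The chief remedy is to obtain spreads and RNA from larvae reared together, with controls at the same temperature.

To judge existing data, raise the line several times under each condition and immunoblot females of the assayed stage and tissue. Detect both proteins, with wild-type males as a physiological reference and a twofold dilution series as a scale. Normalize each band to its loading control, then divide the 18°C value by the 25°C value. A confidence interval for the logarithm of this ratio that lies above zero supports a higher cold dose. A ratio near one argues against it.

No standard correction factor exists. The evidence is narrow, other proteins and sites need their own blots, and the expectation does not transfer to other promoters.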